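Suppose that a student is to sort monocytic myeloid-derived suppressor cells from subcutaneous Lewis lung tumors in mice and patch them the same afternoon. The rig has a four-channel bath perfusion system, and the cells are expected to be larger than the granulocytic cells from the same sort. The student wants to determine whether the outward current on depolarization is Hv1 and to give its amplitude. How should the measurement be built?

Most people would open the channels with a prepulse and find where the tails reverse. But channel current follows I = G × Popen × (V − Erev), so it vanishes near reversal. Despite their size, these cells often give under 100 pA even on strong depolarization, apparently leaving too little for reliable tails.

Check this in a few cells, using short and 500 ms prepulses with and without ClGBI. Retain reversal if clear, blocker-sensitive tails track external pH, even by less than the Nernstian amount. Otherwise, the equation suggests another route.

First, limit competing currents with sodium- and potassium-free solutions containing 75 mM NMDG and 180 mM MES or HEPES, at pH 6.2 inside and 7.4 outside.

Second, make open probability and driving force large. Ramp from −60 to +150 mV in two seconds, repeating every 10–15 seconds.

Third, separate channel current from leak. Activation begins around −15 mV, so the stretch from −60 to −30 mV estimates leak alone. Fit a + bV there and calculate Icorrected(V) = Imeasured(V) − (a + bV). Refit every sweep, since leak can drift, and average two or three values near +145 mV. If a sweep read 110 pA there and its line predicted 40 pA, it would contribute 70 pA.

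Fourth, use the pH dependence of opening. Pass through baths at pH 6.4, 6.2 and 5.7 and back, and the current shrinks reversibly. Measure thresholds with step families, expecting roughly −15 + 40 × (7.4 − bath pH) mV, or +25 mV at pH 6.4.

Fifth, apply 200 µM ClGBI during repeated ramps, which removes about three quarters of the current. Leave this until the end, as it can wash out slowly.

Block is insufficient alone, and neither test shows which ion permeates. When gating and block agree, report the current as Hv1, give its corrected amplitude, and state that selectivity remains unmeasured.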